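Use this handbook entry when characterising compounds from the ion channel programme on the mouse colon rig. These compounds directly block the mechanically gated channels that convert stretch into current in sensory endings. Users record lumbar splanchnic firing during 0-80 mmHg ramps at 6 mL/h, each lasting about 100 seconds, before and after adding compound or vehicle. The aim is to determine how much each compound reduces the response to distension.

Keep the standard ramp. It can mislead when a drug works through substance P release or signalling, because that component becomes detectable with prolonged, high-pressure filling. These compounds act on mechanotransduction itself, which drives firing during even a brief ramp.

1. Add atropine and nifedipine at 10 µM each, so that contractions do not complicate the stimulus.
2. Repeat the 0-80 mmHg ramp at regular intervals until responses are stable, because drift can resemble inhibition.
3. Apply compound or vehicle in separate preparations and repeat the same ramp. Matched timing lets the vehicle group account for rundown.
4. Subtract resting firing at each pressure to isolate the evoked activity.
5. Express the treated curve's area as a percentage of its pretreatment area and compare groups. This allows for differences in the number of fibres recorded.
6. Check the pressure-volume relationship, since altered compliance can change firing without any channel block.

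Report the reduction relative to vehicle as the compound's effect on distension-evoked firing. This question needs no longer or stronger stimulus.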